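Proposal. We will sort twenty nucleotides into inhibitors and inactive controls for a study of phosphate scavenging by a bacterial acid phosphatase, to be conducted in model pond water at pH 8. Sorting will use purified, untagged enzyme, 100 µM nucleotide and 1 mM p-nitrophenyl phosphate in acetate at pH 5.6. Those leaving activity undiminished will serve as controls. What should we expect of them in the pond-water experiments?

Review. Many readers would ask whether a purification tag distorts the response, but your enzyme has none.

The weak point is that reagents are classified in one environment and trusted in another. Inactivity is an observation about a molecule under particular conditions, and an enzyme that ignores it where turnover is fastest may still be sensitive to it elsewhere.

Your classification is made more than two pH units below the experiment, so you can't expect the controls to stay inert. Some might suppress the enzyme, narrowing the contrast with your inhibitors and making their effect look nonspecific. A nucleotide can even enhance acid phosphatase activity at pH 5.6 and inhibit it at pH 8. This is sparsely documented and unexplained, so I can't say which of yours, if any, will switch.

Test all twenty in Tris at pH 8 alongside the acetate assay before assigning any. Raise the enzyme concentration or incubation time until the alkaline rate is measurable and linear. Quench 60 µL with 100 µL of 3 M NaOH, read at 405 nm, and compare blank-corrected rates with vehicle at each pH. Assign inhibitors and controls from the pH 8 results, and confirm them in the pond water itself.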